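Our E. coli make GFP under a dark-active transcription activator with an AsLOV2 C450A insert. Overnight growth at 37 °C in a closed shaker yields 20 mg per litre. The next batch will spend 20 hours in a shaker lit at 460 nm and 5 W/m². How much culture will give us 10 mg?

Volume equals target divided by yield, and yield follows the activator's state throughout growth. C450A blocks the flavin adduct, protecting against brief light, but hours of illumination can still switch the domain, probably through flavin photoreduction.

Dose is irradiance times time: 5 W/m² × 72,000 s = 360 kJ/m². About 350 suffices, even with shaking, so expect the activator to be off.

Assuming roughly tenfold repression, an estimate borrowed from the heat response, you would need 10/2 = 5 litres or more. Wrap the flask in foil and half a litre should do. Confirm with small wrapped and exposed cultures.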